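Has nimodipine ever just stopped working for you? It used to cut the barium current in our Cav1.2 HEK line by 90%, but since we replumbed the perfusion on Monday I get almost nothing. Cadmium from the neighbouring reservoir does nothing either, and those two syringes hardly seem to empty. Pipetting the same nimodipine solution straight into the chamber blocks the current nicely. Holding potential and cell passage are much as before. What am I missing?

Your nimodipine is fine, but those two lines almost certainly aren't delivering it. The syringes barely empty, cadmium fails too, and the same solution works when pipetted in, which all points to Monday's plumbing.

Open each line alone and collect from the outlet for a minute, comparing it with your working control line. Then disconnect the slow lines just before the manifold. If they now run freely, the trouble is at or beyond the manifold, and otherwise it's upstream. I'd check these in order:

- An air lock is likeliest after replumbing. Push solution through with a plunger until no bubbles emerge, and prime every manifold port. Let solutions reach room temperature first so they don't release gas.
- A line may be pinched or a valve may not be opening. Look for kinks, overtightened fittings, stopcocks turned the wrong way, and tubing seated in the wrong pinch valve. Swapping with a working valve channel will show whether the fault follows the valve.
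- The pressure may be too low if the new tubing is longer or narrower, or the syringes sit lower. Match them to the control line, make sure their tops are vented, and check that control flow shuts off when you switch, as it can hold back a weaker line.

If they still won't run, replace those two lengths and try spare manifold ports. Pipetting into the chamber with the perfusion stopped will keep you recording meanwhile, provided you do a matching vehicle addition.

Before patching again, run dye through each line to confirm that it reaches the cell position and to time the exchange, then rinse well. Aim for matched flows, typically 1 to 2 ml/min for a small bath. On the first cell, try 100 to 200 µM cadmium, which should block as soon as it arrives. Use PTFE tubing for nimodipine where you can, because it sticks to silicone and PVC, and keep its reservoir wrapped in foil.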